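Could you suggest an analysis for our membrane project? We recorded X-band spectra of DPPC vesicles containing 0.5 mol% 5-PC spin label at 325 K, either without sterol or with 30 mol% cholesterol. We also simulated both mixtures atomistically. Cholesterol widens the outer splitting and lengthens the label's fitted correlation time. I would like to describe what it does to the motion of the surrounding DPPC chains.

Both of your observations belong to the label. In simulations of fluid DPPC, expect its time to roughly double while the host's holds steady despite much higher order. The acceleration predicted by narrowing a cone at constant diffusion doesn't appear either.

Build unit axes by crossing the label's two N–C bonds and, separately, the host's two C–H bonds at sn-2 carbon 5. Fit each P2 autocorrelation to a biexponential plus a constant. The constant gives S², and the weighted mean lifetime gives the time. Reports vary between groups, so test this pattern in your runs.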